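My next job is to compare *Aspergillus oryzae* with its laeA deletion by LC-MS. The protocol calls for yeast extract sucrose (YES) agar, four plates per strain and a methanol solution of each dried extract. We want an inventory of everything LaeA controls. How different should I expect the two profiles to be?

I notice that the inventory would rest entirely on well-fed cultures. When life is easy, a missing support may cost nothing, because nothing leans on it. Colon cells do this on ordinary culture membranes: the sheet seems sound in air, and the support proves inadequate only when oxygen is withdrawn and bacteria arrive.

YES could be my equivalent of air. I suspect that the profiles will look more alike than they would on leaner food, and that I would leave real targets off the inventory. I cannot say which ones, or be sure of it in this species.

The firm precedent is *Aspergillus niger*. Its mutants keep making asperrubrol, atromentin and JBIR86 on YES, for unknown reasons, yet lose them on Czapek yeast autolysate (CYA) agar, making CYA the better single choice despite slightly fewer products. I will pilot both my strains on both agars, for seven dark days at 25 °C. A bypass should show as a peak that the parent makes on both and the mutant only on YES. I will report dependence separately for each medium.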